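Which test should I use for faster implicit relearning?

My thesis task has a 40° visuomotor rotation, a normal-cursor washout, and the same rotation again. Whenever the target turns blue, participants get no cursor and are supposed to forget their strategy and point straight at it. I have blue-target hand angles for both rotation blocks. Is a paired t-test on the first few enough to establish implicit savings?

No, because people switch imperfectly: Δprobe ≈ Δimplicit + λ × Δaim, where λ is the fraction of aiming retained. Early aiming jumps on reexposure, so your test could detect "savings" with flat or diminished adaptation.

Repeat the comparison with the cursor clamped 15° off target. Explain that its direction is independent of the hand, and have everyone ignore it and reach straight. Finish both exposures with no-feedback aftereffect blocks, and wash out fully between them. If relearning shrinks, the washout feedback may be responsible, so include a first-exposure group with matched normal-cursor practice.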